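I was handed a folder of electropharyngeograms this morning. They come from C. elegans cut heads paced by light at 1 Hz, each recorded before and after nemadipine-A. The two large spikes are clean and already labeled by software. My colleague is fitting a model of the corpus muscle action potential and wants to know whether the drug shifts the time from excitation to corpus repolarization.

These traces arise as the muscle depolarizes at E, the corpus repolarizes at R, and the terminal bulb follows at r. If I were judging whole pumps, I would need r or grinder video, since nemadipine-A can prolong paced wild-type pumps beyond R. Labs disagree there, so I would check that myself. But this model concerns the corpus, and R is exactly its endpoint. I will spot-check the labels, calculate t(R) − t(E) as usual, run a paired, two-sided test on per-head means, and report the result as corpus timing.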